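A fly geneticist would reasonably expect a longer lethal stimulus to make a stress reporter brighter. Yet after a long pulse and recovery, dying larval cells are dim while survivors shine, probably because advanced death depletes the reporter. With a short pulse and recovery, both light up.

So an intervention can erase the sign by which we recognise the cells it affects. Let's take that to another bench.

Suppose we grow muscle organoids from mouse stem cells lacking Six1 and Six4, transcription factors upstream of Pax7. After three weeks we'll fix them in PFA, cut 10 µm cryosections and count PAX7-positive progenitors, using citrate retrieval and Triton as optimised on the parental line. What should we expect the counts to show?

PAX7 is our reporter, and deleting its regulators may dim it, with no dying required. I'd expect low counts, and suspect that they were lower than the truth. We might even announce that progenitors never form.

We have no pulse to shorten, so we must work on detection. A stain good enough for normal cells can miss mutant cells entirely. In Six1/2/4/5 knockout fetuses it does, probably because PAX7 per cell is lower, and finding them requires 10 minutes of acetone at −20°C, then 10 minutes of air-drying before blocking. Whether that carries over to organoids needs testing. Compare citrate, acetone and both on serial mutant sections, with no-primary controls. Extra specific nuclei would confirm the undercount, and we would then use that treatment for both lines.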